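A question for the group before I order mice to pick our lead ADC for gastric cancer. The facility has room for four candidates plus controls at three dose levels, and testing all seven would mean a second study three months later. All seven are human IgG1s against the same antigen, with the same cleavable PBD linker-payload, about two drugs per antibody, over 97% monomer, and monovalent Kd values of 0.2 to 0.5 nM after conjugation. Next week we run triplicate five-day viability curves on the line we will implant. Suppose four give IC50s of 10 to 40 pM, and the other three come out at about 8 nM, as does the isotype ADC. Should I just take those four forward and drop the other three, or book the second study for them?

Let's start with what 8 nM means. Those three would be 200 to 800 times weaker than the others and no better than an antibody that cannot bind the target, so we would be seeing no antigen-dependent delivery. That gap is far beyond normal triplicate noise. Before dropping them, we should ask whether the assay could be treating them unfairly.

Could the line lack antigen or resist the payload, or could five days be too short for a PBD? Four picomolar results with the same linker-payload rule those out. Could the three be bad preparations? Drug loading and monomer content match, affinity was measured after conjugation, and they kill as well as the isotype does, so there is no sign of that. More plausibly, their epitopes are poorly accessible on cells, or binding leads to little uptake into lysosomes. We haven't shown which, but either would count against them in a tumour grown from this same line.

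The strongest argument for keeping them is that a cleavable linker can release some payload outside cells in a tumour, letting a poorly internalised ADC work better in mice than in a dish. But the four potent candidates carry the same linker and would have that route too, on top of efficient direct delivery. Slower uptake might also improve tumour penetration, yet we have no reason to expect that to repay a deficit of several hundredfold, especially when PBD toxicity leaves little room to raise the dose. Clearance could differ between antibodies, but with the same isotype, loading and monomer content, nothing suggests that all four potent ones would fail while these three succeed.

We also only need one lead, and the four fit the available space. The fourfold spread among them is small enough for exposure and tolerability to reorder, which is where the mice will be informative.

If the curves come out as you describe, we take those four forward at three dose levels, drop the other three and leave the second study unbooked. We can be highly confident in that choice.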